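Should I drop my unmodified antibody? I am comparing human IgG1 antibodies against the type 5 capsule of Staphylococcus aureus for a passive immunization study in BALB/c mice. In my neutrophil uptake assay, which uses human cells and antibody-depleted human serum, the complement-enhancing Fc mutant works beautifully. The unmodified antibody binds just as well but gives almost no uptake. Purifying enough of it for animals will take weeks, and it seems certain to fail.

Keep it, because you have only shown that it is weak with human complement. With mouse complement, a wild-type IgG1 can drive uptake and protect, leaving the mutant a much smaller lead.

Rerun both titrations with 2.5% BALB/c serum beside your human serum. Despite mouse complement's weak reputation, that amount works with human neutrophils. Include both antibodies in mouse serum heated at 56°C for 30 minutes to check complement dependence, and choose from the mouse curves. Support for this is thin and comes from pneumococcus, so also test your unmodified antibody in mice at equal and triple doses.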